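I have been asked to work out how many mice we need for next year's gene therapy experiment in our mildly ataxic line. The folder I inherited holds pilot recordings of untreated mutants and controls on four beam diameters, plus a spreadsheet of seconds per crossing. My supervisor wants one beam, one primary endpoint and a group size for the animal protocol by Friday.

A group size depends on the deficit we hope to rescue, and the spreadsheet may miss it. If mutants crawl about as quickly as controls walk, a therapy could restore walking without saving a second.

So I will start with the recordings, genotypes hidden. Belly clear with paws on top counts as walking, dragging or clasping as crawling, and falling, jumping or needing rescue as failing. Each mouse gets a score of walks divided by attempts, failures included.

Next I will compare that score, times and slips at all four diameters. The informative beam could be an intermediate one or the narrowest. Since crawling has not concealed deficits consistently across labs, I will also check whether our crawls take longer than walks on the same beam, and whether weight or weakness explains them.

If walking success carries the difference, I will base the calculation on the proportion of mice walking most trials, allowing for partial rescue and for a pilot's tendency to flatter the best beam.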